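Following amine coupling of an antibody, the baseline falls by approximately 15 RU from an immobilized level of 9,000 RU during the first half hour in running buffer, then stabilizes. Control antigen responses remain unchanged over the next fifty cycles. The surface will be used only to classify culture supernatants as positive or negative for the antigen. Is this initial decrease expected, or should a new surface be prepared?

Yes, this decrease is expected, and you can keep using the surface. A loss of 15 RU from 9,000 RU is less than 0.2%, consistent with a little noncovalently bound antibody washing away and the dextran settling after coupling. The stable baseline and unchanged control responses over fifty cycles show that the surface is performing well.

For screening, set the positive cutoff using reference-subtracted responses from antigen-free medium, and continue including the control antigen periodically. A new surface is needed only when that response falls enough to make weak positives difficult to distinguish from negatives.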